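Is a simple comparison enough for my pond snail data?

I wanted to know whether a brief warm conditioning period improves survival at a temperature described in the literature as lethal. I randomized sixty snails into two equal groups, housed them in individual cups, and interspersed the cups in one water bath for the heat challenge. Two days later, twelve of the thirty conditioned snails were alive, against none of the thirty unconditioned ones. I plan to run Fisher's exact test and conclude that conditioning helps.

A claim that a stress kills every untreated animal is only as strong as the number tested under comparable conditions. If all n die, survival could still be as high as 1 − 0.05^(1/n), at one-sided 95% confidence. Trouble arises when someone borrows a lethal temperature that rests on one or two animals, keeps a token control, and attributes every survivor to the treatment.

You had thirty randomized controls in the same bath at the same time. They put the upper limit on unconditioned survival at about 10%, and your comparison makes no use of the published claim. Had that temperature been easy to survive in your bath, those snails would have shown it.

Go ahead with Fisher's exact test on twelve alive and eighteen dead against zero alive and thirty dead. The p-value is below 0.001 whether one-sided or two-sided. Report both counts and conclude that conditioning improved two-day survival under this challenge, by an estimated 40 percentage points. You need no further controls to support that statement.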